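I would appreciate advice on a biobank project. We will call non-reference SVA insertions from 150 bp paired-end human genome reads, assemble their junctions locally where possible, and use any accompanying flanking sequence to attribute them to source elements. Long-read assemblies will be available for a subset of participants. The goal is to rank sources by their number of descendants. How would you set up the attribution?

In assembled human genomes, polymorphic SVA transductions can measure only 9 bp or match multiple loci, so requiring 30 bp and uniqueness loses some. Whether short reads can recover the tiniest has not been shown.

Try aligning short 3′ segments to candidate sources and their flanks, seeking the source's target-site duplication (TSD). Screen multiple hits by identity, then disqualify as origins those with a trailing poly(A) or inside the same TSD pair as an SVA.

Check the short calls against your long-read assemblies. Until they hold up, list them as provisional and rank sources without them.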